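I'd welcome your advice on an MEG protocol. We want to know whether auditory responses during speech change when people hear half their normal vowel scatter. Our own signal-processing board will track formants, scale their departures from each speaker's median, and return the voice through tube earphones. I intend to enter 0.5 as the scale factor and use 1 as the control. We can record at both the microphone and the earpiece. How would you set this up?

The earpiece signal comes from tracking and filtering speech, and if those steps add appreciable error, scatter will survive the scaling. A custom Audapter mode retains about half the mid-vowel deviation at gain 0, although it magnifies accurately on average. Your board could differ, so record both signals at 0 and 1. For each speaker, compute mean heard distance over mean produced distance from their median, in F1–F2 cents at mid-vowel. Should 0 already yield about half, start near 0 instead of 0.5, and verify the ratio there before booking MEG time.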